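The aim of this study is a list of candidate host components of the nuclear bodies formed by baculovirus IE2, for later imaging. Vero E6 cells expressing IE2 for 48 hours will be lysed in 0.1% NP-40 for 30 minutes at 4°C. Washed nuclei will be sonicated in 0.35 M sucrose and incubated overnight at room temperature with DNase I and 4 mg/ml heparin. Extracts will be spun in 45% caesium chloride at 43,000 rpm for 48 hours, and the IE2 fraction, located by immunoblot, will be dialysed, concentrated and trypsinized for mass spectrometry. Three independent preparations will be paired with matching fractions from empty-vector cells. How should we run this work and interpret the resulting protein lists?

The main consideration is what survives extraction. Heparin and molar caesium chloride disrupt electrostatic contacts, so loosely bound and nucleic-acid-tethered partners will probably be lost. That would defeat the aim only if the bodies dissolved or retained almost no host protein. Dense protein assemblies can keep resistant cores, and a candidate list need not be complete. Since an immunoblot cannot distinguish bodies from free IE2, the fraction should be checked for pelletable, IE2-stained particles.

Unrelated proteins will also band nearby, because most proteins have similar buoyant densities. Density-matched empty-vector fractions account for much of this background. Proteins induced by IE2, or sticking after lysis, could still appear enriched, but later imaging will test these.

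The work can proceed as planned, with protease inhibitors during the overnight digestion, fractions matched by measured density, and any precipitate from dialysis retained and denatured for trypsinization. Candidates should be ranked by consistent enrichment over controls across the three preparations, ideally also relative to input extracts. The likely result is a usable, partial list favouring tightly associated proteins, including chaperones. Absence from it does not exclude residence in the bodies, and membership should be confirmed by colocalization with IE2 in intact cells.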